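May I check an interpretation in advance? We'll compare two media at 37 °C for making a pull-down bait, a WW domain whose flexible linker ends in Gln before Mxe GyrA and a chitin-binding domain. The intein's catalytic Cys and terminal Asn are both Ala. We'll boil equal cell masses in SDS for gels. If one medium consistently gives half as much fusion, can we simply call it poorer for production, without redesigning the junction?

Inclusion bodies are the obvious worry, but whole-cell samples include insoluble protein.

Normally I'd also hesitate to judge production by the surviving amount of something that cuts itself, since early cutting mimics low output. With active GyrA, Gln can lose nearly half in warm cells. The underrated Gly can lose under a tenth and still thiolyze well, although results differ among labs and you should test it if you ever make thioesters.

That loss requires the intein's catalytic cysteine to form a thioester for water to attack, and yours has been replaced. Self-cleavage therefore cannot explain a weaker band. You could conclude that less bait accumulates per cell mass in that medium. Leave the Gln in place and use whichever medium supplies more.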